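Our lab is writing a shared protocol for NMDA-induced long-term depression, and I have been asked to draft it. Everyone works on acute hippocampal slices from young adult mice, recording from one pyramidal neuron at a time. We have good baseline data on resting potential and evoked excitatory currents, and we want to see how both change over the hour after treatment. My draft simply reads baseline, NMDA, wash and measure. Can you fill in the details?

Put a five-minute application of 100 µM APV directly after the NMDA, before any wash. This blocks the receptors at a defined time and still allows depression to develop. A wash only dilutes the agonist, taking about two minutes to exchange 95% of a 2 mL bath at 3 mL/min. Some neurons then remain depolarized permanently, probably because NMDA trapped in the slice sustains current once magnesium block has lifted. Leaving them out risks a sample weighted toward hardy cells.

I would write the protocol this way.

1. Prepare the bath solution from 125 mM NaCl, 25 mM NaHCO₃, 1.25 mM NaH₂PO₄, 3 mM KCl, 25 mM glucose, 2 mM CaCl₂, 1.3 mM MgCl₂ and 1 mm sodium ascorbate, and bubble it with carbogen. Dilute both drugs in it.
2. Give the plain solution, NMDA and APV their own lines. Fill each completely and equalize the delays, so that the antagonist follows the agonist without a gap.
3. Collect the baseline at 32°C and 3 mL/min.
4. Deliver 20 µM NMDA for three minutes.
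5. Deliver 100 µM APV at once, for five minutes.
6. Run plain solution until the 60-minute measurement. Avoid interpreting NMDA receptor responses while APV is clearing.
7. Repeat the schedule without NMDA for time controls, and judge effects against these. To confirm specificity, include APV during induction in separate slices, where depression should be absent.

Tell users that several minutes of firing is normal, after which the voltage should settle close to baseline. Currents typically end up around a third smaller. APV by itself should not shift resting potential.

Each user should log failures to repolarize while piloting. Continued failures warrant timing the APV's arrival at the chamber, and missing depression warrants checking for premature delivery or contamination. Note that the washout problem has only been described qualitatively, and the benefits of APV, ascorbate and magnesium have not been separated.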